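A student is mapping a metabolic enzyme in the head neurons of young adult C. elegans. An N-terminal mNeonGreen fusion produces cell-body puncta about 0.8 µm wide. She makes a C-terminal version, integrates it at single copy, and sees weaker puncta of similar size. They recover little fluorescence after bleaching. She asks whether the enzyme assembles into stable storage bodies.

Both constructs contain mNeonGreen.

Why does that matter? Although monomeric in vitro, it can form largely immobile foci alone in these neurons, even at single copy. All her observations fit that artefact.

What should she do? She should image the tag alone, matching promoter, expression, neurons and age, and rebuild the single-copy fusion with monomeric EYFP (A206K), which stays diffuse by itself.

When can she trust the puncta? They must survive the swap, be absent from the tag-only control, and match a marker or antibody. The limited evidence on unfused tags cannot decide her case.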